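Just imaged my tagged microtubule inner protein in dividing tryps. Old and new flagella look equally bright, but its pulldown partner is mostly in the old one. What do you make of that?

Which end did you tag? If it's the C-terminus, both proteins may really load late. C-terminal tagging can erase a preference for the old flagellum while leaving axonemal localisation intact, possibly by replacing the regulatory 3' UTR or disturbing interactions. How often this happens is unclear.

Alternatively, they load at different times: your protein goes in as the axoneme is built, and the partner joins as the flagellum matures. That fits the pulldown, since they would be together in mature flagella. Yours could be the docking site, though the images don't establish that.

I'd check three things:

- Tag each protein at its other end, yours first, keeping the native 3' UTR in N-terminal lines. A bulky tag could also slow the partner's entry into the lumen. If the ends disagree, use an antibody on untagged cells.
- Plot intensity per micron against new flagellum length in detergent-extracted cytoskeletons, using the old flagellum as each cell's reference. Late loading predicts a partner that lags and catches up around or after division, so include 1K1N cells.
- Rule out slow fluorophore maturation, especially if the partner has a red tag, because newly made protein may still be dark. Swap the tags or use mNeonGreen on both. Anti-tag staining can help, but antibodies may reach the lumen poorly.

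If the difference holds, deplete each protein by RNAi and image the other, scoring flagella built after induction. Loss of the partner without the reverse effect would support ordered assembly. Follow those flagella into the next cycle, since the partner is normally faint in new ones anyway. A HaloTag pulse-chase would show directly whether fresh partner enters finished flagella.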